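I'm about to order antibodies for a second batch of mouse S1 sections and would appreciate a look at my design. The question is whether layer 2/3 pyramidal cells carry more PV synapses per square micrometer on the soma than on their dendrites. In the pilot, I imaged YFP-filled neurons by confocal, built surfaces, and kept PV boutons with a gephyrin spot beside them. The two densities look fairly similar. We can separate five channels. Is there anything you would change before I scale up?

Yes, I would stop making gephyrin a condition for counting. That filter discards something like a fifth to a third of real PV synapses on cell bodies while losing only about a tenth on dendrites. Your measured ratio equals the true ratio times somatic detection divided by dendritic detection. If those rates were 0.7 and 0.9, for example, a true ratio of 1.3 would look like 1.0. The filter also favors large boutons.

1. Order antibodies against GABA-A receptor α1 and synapsin to accompany YFP and PV. Consider γ2 if your cells vary in subunit composition. Gephyrin can occupy channel five, to describe synapses you have already accepted.

2. Require three things of each PV bouton: it touches the YFP cell, it contains synapsin, and it apposes a receptor punctum on that same cell's membrane. Work in 3D, initially allowing up to 0.15 µm between edges.

3. Define punctum size and brightness limits relative to background, then see whether your answer holds as you move them.

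4. Offset the receptor image and count again. This estimates false positives in each compartment.

5. Measure false negatives for soma and dendrites separately. Take synapses established without the receptor stain, ideally through correlated electron microscopy, and ask what proportion your scoring finds. A pooled rate would conceal exactly the imbalance that matters here.

6. Remove the false positives, divide each count by its own detection rate, and then divide by membrane area.

7. Present raw contacts beside receptor-confirmed contacts for every cell and compartment. If they lead to different conclusions, investigate marker coverage.

Give step 5 the most care. Nobody should assume that α1 catches everything in confocal images. My gephyrin figures also come from limited evidence, partly in layer 5, so they cannot serve as correction factors for your layer 2/3 cells.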